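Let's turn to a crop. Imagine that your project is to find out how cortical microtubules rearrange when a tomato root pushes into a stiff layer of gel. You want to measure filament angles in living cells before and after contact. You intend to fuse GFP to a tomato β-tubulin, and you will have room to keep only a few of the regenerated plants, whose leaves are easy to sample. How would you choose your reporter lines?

Choose them by imaging the very root cells you mean to measure. Good leaves are no guarantee. In Arabidopsis, wild-type GFP-TUB4 expressed from its own promoter decorates shoot microtubules while remaining cytosolic in roots, and other GFP-tubulins can label roots poorly too. For tomato, that is a risk to check before you throw any plants away.

If you see clear root filaments, leave the construct alone. If you don't, stain matching roots with anti-tubulin. Are the arrays intact while the GFP is diffuse? That points to poor incorporation. Is there hardly any GFP? Then look at expression.

Now, in Arabidopsis Columbia there is a fix that works. You change threonine 166 of TUB4 to alanine, keep the N-terminal GFP and the TUB4 promoter, and root microtubules light up strongly. The residue is conserved, but the benefit may not transfer, so test any tomato equivalent beside its unmodified version.

Finally, compare root elongation and twisting with untransformed plants, and check dynamics with an independent marker. Give your greenhouse space to lines whose roots both label clearly and grow normally.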